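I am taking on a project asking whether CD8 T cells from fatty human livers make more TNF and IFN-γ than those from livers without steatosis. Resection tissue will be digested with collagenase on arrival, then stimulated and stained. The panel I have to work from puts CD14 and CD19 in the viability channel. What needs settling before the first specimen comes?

I should pull CD14 out of the viability channel and record it by itself. Some bona fide liver CD8 T cells carry it, and they give strong TNF and IFN-γ responses. The current layout would throw away responders I am supposed to measure.

Could the loss even out between groups? I can't assume so. In fresh digests it is typically a little under a tenth of CD56-negative CD8 T cells, but nears half in some people. Swapping in HLA-DR or CD36 won't help, since the same cells are enriched for both.

I still need to remove real T cell–monocyte pairs. After Fc blocking, I'll take live, lymphocyte-sized singlets that are CD45+CD3+CD8+ and negative for CD4, CD19 and CD56, and only then look at CD14.

Some labs see few of these cells, so I need our own figure. On the first few specimens I'll set the boundary with a fluorescence-minus-one control, then calculate CD8 frequency and cytokine positivity with those events in and out. My primary analysis will keep them in.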